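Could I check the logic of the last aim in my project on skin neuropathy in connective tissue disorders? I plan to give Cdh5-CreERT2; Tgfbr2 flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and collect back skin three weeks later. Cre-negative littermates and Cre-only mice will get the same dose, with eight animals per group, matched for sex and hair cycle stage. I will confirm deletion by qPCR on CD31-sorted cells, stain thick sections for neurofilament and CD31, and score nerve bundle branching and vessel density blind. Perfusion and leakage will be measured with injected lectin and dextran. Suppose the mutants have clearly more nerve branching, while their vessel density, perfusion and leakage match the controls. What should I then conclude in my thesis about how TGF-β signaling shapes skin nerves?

Your controls deal with the obvious alternatives. Everyone gets tamoxifen, the Cre-only mice cover Cre toxicity, and matching the hair cycle removes a major source of variation in back skin innervation. With density, perfusion and leakage unchanged, a nerve response to failing vessels also becomes unlikely. So it would be tempting to write that endothelial cells instruct nerves directly.

But think about what you will score as a branch. Neurofilament shows you axons, and a bundle that has come apart into smaller strands can look much like one that has sprouted. What holds a bundle together is its sheath, particularly the perineurium. Perineurial cells form a barrier with their own junctions and can express VE-cadherin, the product of Cdh5. Your driver could therefore delete Tgfbr2 in the nerve's own wrapping while it is still maturing. Since TGF-β regulates matrix production and junctions, that could loosen bundles or permit sprouting while leaving the vessels entirely normal.

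Your qPCR would not reveal this. It confirms deletion in CD31-positive cells, whereas perineurial cells and Schwann cells go into the fraction you discard. The Cre-only mice cannot help either, because their receptor is intact everywhere. I can't say how much sheath recombination your line will give at this dose and age, but I am confident that the present design cannot separate it from an endothelial effect.

Before you write this up, put a Cre reporter through the same tamoxifen schedule and examine the skin nerves, using claudin-1 for perineurium, SOX10 for Schwann cells and ERG for endothelial nuclei. Use confocal cross sections, since a thin labeled sheath is easily mistaken for an adjacent vessel. Labeling confined to endothelium would make an endothelial signal the reasonable interpretation, while labeled sheath cells would leave the responsible cell type open.

On the result you describe, conclude that TGFBR2 in cells targeted by Cdh5-CreERT2 is needed after day 17 to limit the branching or splitting of skin nerve bundles, without a detectable change in the vascular measures you took. Present signaling from endothelium to nerve as a hypothesis until you have seen the reporter.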